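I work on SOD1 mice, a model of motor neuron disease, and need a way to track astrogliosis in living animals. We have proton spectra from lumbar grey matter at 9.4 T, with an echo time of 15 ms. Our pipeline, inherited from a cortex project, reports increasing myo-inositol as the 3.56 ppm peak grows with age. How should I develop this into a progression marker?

First, make sure your basis includes glycine alongside myo-inositol. Glycine seems to provide most of that peak in mouse lumbar grey matter, and a cortex pipeline without it can misreport it as myo-inositol. Reprocess through 4.2 ppm, accepting Cramér-Rao bounds up to about 15%. Myo-inositol may prove unmeasurable, leaving its trend unknown. Believe an increase only if its 4.06 ppm signal also grows.

Do not assume which compound changes in your model. Add a few scans near 30 ms echo time, where glycine outlasts myo-inositol, and establish astrogliosis separately by staining.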